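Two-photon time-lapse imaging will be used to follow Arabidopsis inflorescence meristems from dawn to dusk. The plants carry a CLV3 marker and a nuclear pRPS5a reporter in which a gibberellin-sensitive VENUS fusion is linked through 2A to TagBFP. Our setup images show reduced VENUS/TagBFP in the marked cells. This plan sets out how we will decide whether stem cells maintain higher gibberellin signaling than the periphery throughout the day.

Rationale: A persistent dip would not settle the question, because this reporter backbone has a lower central ratio even when it lacks a degron. The cause is unknown, and the size must be measured with our optics.

Baseline: Every session will include an otherwise matched degron-free line with verified meristem expression. We will compute R = VENUS/TagBFP in L1 nuclei and register meristems by CLV3 and primordia. At each time, control ratios will be divided by their own meristem's peripheral median and averaged across plants in narrow positional bins, yielding B(x).

Display: B(x) will accompany maps of C − R/B(x), with one C exceeding all ratios. This adjustment assumes a shared multiplicative bias and has not been validated.

Decision: At each time, we will divide the sensor plants' mean uncorrected center/periphery ratio by that of the controls. We will bootstrap plants from both lines, keeping their time series intact. Sustained elevation requires quotients that remain convincingly below one.

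Confirmation: Gibberellin treatment should affect only the sensor. We will also seek FRET evidence, since real elevation and artifact can coexist.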